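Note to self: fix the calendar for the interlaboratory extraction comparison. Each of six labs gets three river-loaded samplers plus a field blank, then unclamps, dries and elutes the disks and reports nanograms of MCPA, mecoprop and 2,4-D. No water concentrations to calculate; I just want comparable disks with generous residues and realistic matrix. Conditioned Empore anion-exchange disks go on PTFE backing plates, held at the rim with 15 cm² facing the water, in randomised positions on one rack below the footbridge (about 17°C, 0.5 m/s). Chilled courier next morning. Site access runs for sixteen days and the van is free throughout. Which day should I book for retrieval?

Sixteen days are available, but would the disks keep gaining herbicide for that long? The PTFE backing should take up very little of these ionised acids, and the rim clamp merely fixes the exposed area. No diffusion-limiting membrane is mentioned, so the river flows directly over the sorbent. At 0.5 m/s the boundary layer will be thin, and initial uptake across 15 cm² could be of the order of a litre or more per day.

What else does that flow deliver? Sulfate, nitrate, bicarbonate and humic material all reach the same exchange sites, at concentrations far above those of the herbicides. A disk has limited capacity, and an uncovered one meets this competition quickly. Its polymer backbone offers some additional retention, so uptake need not stop when the original counterions have been replaced. Even so, an early plateau is plausible, and accumulating organic matter could then displace herbicide already collected.

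The exposed face also catches silt and supports biofilm at 17°C. Over two weeks, that risks uneven fouling, abrasion and biodegradation of the phenoxy acids. A long deployment could thus give dirtier, less comparable disks with no more residue, and those differences would be attributed to the laboratories.

Does leaving the linear uptake range matter in itself? It does not, because no water concentration is being calculated. Randomising positions on one rack guards against systematic differences between labs, field blanks cover handling contamination, and prompt chilled shipping limits losses. Unclamping and drying are part of what is being compared.

The choice is therefore between too little exposure and diminishing returns. One day would provide matrix but might leave useful uptake unrealised. Several days should bring the herbicide from several litres of water to each disk, along with ample natural organic matter, before heavy growth develops. The exact optimum depends on the river's chemistry, but this comparison does not require finding it. Book the van for day four.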